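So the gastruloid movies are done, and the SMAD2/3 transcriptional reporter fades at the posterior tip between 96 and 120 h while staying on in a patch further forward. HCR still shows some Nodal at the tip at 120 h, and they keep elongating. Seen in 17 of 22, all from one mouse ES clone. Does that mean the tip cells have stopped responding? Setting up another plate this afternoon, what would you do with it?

Not necessarily, although reduced SMAD2/3 signalling at the tip is my best bet. Nodal RNA doesn't guarantee active ligand, and elongation can continue on Wnt and FGF. The tip could be receiving less signal, have lost competence, or have been repopulated as responding cells ended up further forward. It could also have signalling that your reporter misses, since a response element that works in the forward patch may be insensitive in tip cells.

I'd use today's plate for an Activin challenge:

1. Aggregate as before, including your usual Chiron pulse, with 16 to 24 gastruloids per condition.
2. At about 108 h, once fading is evident, add vehicle, Activin A at 50 to 100 ng/ml, or Activin plus 10 µM SB431542. Activin bypasses Cripto and Lefty, so it tests the downstream machinery.
3. Give another group SB431542 alone from 96 h, to measure reporter decay and see whether elongation needs the pathway.
4. Fix some from each group one to two hours after the 108 h additions for phospho-SMAD2, and image the rest to 120 h. Finish with HCR for Lefty1/2, a target with different response elements such as Smad7, and reporter RNA.

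If vehicle tips retain phospho-SMAD2 or a target that falls with SB431542 alone, they are probably still responding despite the dark reporter. Otherwise, if Activin relights the tip, the cells can respond, pointing to limited Nodal, missing Cripto or antagonists. If phospho-SMAD2 and either target rise without the reporter, suspect the reporter. If only the forward region responds across these readouts, lost competence becomes likely.

Meanwhile, check your movies for whether the patch separates from the tip or switches on independently. Thaw a second clone too, since 17 of 22 only establishes consistency within this one.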